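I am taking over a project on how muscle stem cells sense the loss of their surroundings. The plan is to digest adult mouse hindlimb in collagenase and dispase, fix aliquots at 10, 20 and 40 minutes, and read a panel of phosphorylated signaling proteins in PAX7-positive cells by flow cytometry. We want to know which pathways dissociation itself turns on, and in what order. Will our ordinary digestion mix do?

If these cells were headed for expansion or a transplant, I would add SB202190 and SP600125 from harvest onward. Dissociation activates p38 and JNK within my 40-minute window, and that pair improves how many cells come out and how well they perform.

But the response to dissociation is the very thing I have been asked to measure. The inhibitors would suppress part of it, and I would end up describing signaling in drugged cells. Better growth is worth nothing to me either, since every aliquot ends in fixative.

What this job needs is accurate timing. I'll fix a piece of each muscle at harvest for a baseline, record when mincing starts, hold the digest at 37 °C and fix each aliquot the moment it is drawn. Phospho-HSP27 and phospho-c-JUN belong in the panel as readouts of the two pathways. I'll stain each mouse's series together, keep the gates constant and compare time points within animals.

I am going with the ordinary mix and leaving the inhibitors out.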